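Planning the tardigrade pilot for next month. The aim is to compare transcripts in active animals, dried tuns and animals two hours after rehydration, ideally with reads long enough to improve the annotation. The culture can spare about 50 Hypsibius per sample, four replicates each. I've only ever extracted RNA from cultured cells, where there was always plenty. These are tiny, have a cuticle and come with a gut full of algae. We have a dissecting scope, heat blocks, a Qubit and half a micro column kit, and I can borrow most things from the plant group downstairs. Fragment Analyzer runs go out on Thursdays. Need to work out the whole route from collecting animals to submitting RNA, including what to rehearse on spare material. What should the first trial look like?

I'll first test whether 50 spare active animals give intact RNA, comparing pestle grinding with bead beating in duplicate, plus a blank.

1. I'll starve them for 24 hours to reduce gut algae, wash three times, and count them into low-binding tubes with under 5 µL of water.
2. Using the plant group's equipment, I'll grind them frozen or bead-beat them in the kit's lysis buffer with reducing agent, checking under the scope for broken cuticles.
3. I'll purify on microcolumns with DNase, elute in about 12 µL, and store at −80°C with a 2 µL aliquot for Thursday's high-sensitivity run. Yields may be too low for the Qubit.
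4. Separately, I'll rehearse drying. Hypsibius needs preconditioning, so I'll try two days at about 95% humidity before drying further, aiming for 90% revival. Tuns must be frozen dry and meet lysis buffer without rehydrating.

I want sharp ribosomal peaks and a flat baseline, judged by eye because invertebrate 28S can split and lower the score. If yield is poor, I'll try disruption in TRIzol before the column.

Nanogram yields will need full-length cDNA amplification, so I'll agree on input with the facility now. If that fails, I'll use low-input short reads for expression and one large pool for long-read annotation.

Once tuns pass too, I'll collect all three conditions per batch, starved identically. I need about 20 columns altogether.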